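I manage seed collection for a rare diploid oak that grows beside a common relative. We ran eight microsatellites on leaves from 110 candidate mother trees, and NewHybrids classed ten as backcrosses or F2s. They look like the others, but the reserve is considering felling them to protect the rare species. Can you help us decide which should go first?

Please leave them standing until you know that they are hybrids. A panel this size can put something like a tenth of pure individuals into hybrid classes, so ranking trees by probability might only rank errors. Separate species can arrive at identical allele lengths by mutation, and eight loci may not outweigh those coincidences. The rough rate comes from limited work outside oaks, so find yours.

1. Genotype pure stands of both oaks, neighboring and distant.
2. Simulate pure trees, F1s, F2s and backcrosses from them, and classify these just as before. Multiply the fraction of pure simulations called hybrids by 110. If ten is within that estimate's uncertainty, you have no case yet that hybrids exist. Give this step priority.
3. Repeat the real analysis on subsets and with and without the reference stands, discounting unstable labels.
4. Compare with Structure at K = 2. It can miss hybrids, so disagreement leaves a tree undecided.
5. Before anything irreversible, type the ten and the references at thousands of SNPs. True recent hybrids should show both ancestries and fall between the species in a principal component analysis.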